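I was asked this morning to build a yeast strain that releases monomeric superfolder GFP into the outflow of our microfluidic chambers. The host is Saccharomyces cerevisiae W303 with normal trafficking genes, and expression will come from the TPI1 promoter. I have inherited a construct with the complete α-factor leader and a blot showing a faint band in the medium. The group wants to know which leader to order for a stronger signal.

Most people would swap in the Ost1 signal peptide and keep the α-factor pro region, hoping for both efficient entry into the endoplasmic reticulum (ER) and quick exit through Erv29. But the pro region mostly helps this GFP get in behind a posttranslational signal. Ost1 works cotranslationally, so that job is done, and faster exit adds no yield. In wild-type S. cerevisiae, the hybrid actually secretes less than Ost1 alone and suffers more diversion to the vacuole by Vps10, for reasons still unknown.

My steps are these, and the first matters most.

1. I will join Ost1 straight to mature GFP, preserving signal peptidase cleavage and omitting the pro region, Kex2 site and spacer.
2. I will choose afresh if we move to Pichia pastoris, where little GFP reaches the vacuole and the hybrid works well.
3. If the cargo changes, even to another fluorescent protein, I will test Ost1 alone, the hybrid and the complete α-factor leader together.
4. I will check cleavage by product size or mass spectrometry, because abundant product can still be badly processed.
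5. I will image before adding anything. Cytosolic fluorescence means failed entry, while vacuolar fluorescence, confirmed with FM 4-64, means diversion. A visible ER pool alone does not justify a pro region.
6. If GFP reaches the vacuole and I may edit the strain, I will remove Vps10 domain 1, which largely spares hydrolase sorting, and confirm that carboxypeptidase Y stays inside.
7. I will immunoblot medium and cells from single-copy integrants. If disabling Vps10 raises secretion F-fold with synthesis unchanged, about 1 − 1/F of the secretable product was being lost. A doubling would mean half.

The mechanism rests on one reporter, and other labs' findings vary. Since the pro region might help an overloaded ER, I will keep the hybrid as a control at our working expression level.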